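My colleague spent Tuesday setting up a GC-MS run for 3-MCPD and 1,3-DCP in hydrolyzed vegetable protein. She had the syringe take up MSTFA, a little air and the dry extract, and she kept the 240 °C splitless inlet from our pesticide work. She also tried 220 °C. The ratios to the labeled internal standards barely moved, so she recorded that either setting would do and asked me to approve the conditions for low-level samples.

I would hold the approval, because this check could not reveal poor conversion. Analyte and labeled analogue lose response together, leaving their ratio steady. Both settings are also far above the boiling point of MSTFA, about 130 °C, so the reagent probably leaves the liner before it finishes reacting.

She should try 100 °C with 60 seconds splitless, then bracket that temperature with about four injections per setting. For a reference, she can heat equal volumes of standard and MSTFA in an unpierced vial at 70 °C for 60 minutes. Dividing her raw areas by the reference areas, at equal injected amounts, gives apparent yields. The weaker analyte's yield and precision should decide the setting.

Even the best constant temperature may give less than half the full response. A programmable inlet can do better when ramped from 60 to 250 °C at 2 °C/s with 120 seconds splitless. She should keep the labeled standards for quantification. Not every laboratory sees this benefit, so she needs to confirm it on our liner.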